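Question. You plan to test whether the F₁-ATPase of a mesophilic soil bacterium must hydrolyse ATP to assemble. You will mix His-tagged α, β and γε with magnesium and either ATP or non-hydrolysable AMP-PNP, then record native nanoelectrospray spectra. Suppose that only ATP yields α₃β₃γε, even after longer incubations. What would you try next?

Model answer. A single substitution is being trusted to remove one function and spare the rest. Because functions share structural parts, it may remove two, and the intended one then takes all the blame. In mammary cells, a mutation meant to separate the gene regulator YAP from its partner TEAD also weakens its association with another partner, SRF. TEAD consequently seems necessary for responses that do not need it.

Here AMP-PNP removes hydrolysis, but might also fail to support a stable ring, making hydrolysis look essential. In one bacterial F₁ it can give nothing beyond α₂β₂γε, although ADP and ATPγS give full rings. Results elsewhere are mixed, so for this enzyme that is only a suspicion.

Analogues cannot be assumed interchangeable, so I would check the third αβ pair with each. I would compare ATP, ADP, ATPγS, AMP-PNP and no nucleotide, using 2 mM each of nucleotide and MgCl₂ and keeping both in the measurement buffer. I would confirm absences by size-exclusion chromatography. Full rings with ADP would show that hydrolysis is dispensable.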